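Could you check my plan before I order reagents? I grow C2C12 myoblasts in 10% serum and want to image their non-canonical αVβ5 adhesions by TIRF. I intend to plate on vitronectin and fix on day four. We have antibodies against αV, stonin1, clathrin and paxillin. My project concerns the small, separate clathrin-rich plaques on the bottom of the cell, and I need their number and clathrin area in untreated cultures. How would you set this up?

Most people would start with vitronectin and outline the clathrin signal, and that is right for your experiment.

That approach fails when the goal is to obtain large, interconnected αVβ5 networks quickly. They take about ten days on vitronectin, whereas fibrillar collagen I gives them in one to three days. They also mostly lack clathrin, so they must be outlined with integrin and stonin1. You are measuring small clathrin-rich plaques, for which vitronectin is suitable and clathrin is the relevant signal. I would proceed as follows.

1. Coat clean glass coverslips with vitronectin at 5 µg/mL, using the supplier's incubation conditions, and rinse them.
2. Seed the cells in your usual medium with 10% serum. Start sparsely, because C2C12 cells divide quickly and you will need to distinguish their borders.
3. Fix on day four, when small non-canonical adhesions are expected. Keep this interval the same in every replicate, since the adhesions change as cultures age.
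4. Stain clathrin, αV and stonin1 together. Stonin1 marks non-canonical adhesions selectively, while αV also appears in focal adhesions. Staining αV is practical because reliable antibodies against mouse β5 are scarce.
5. On a parallel coverslip, replace the clathrin antibody with the paxillin antibody to confirm that the stonin1-positive structures lack paxillin.
6. Acquire TIRF images with constant illumination and exposure, avoiding saturated pixels.
7. Subtract background and segment the clathrin channel with one consistent threshold rule. Keep the objects that overlap αV and stonin1. Treat diffraction-limited spots separately, because fluorescence alone cannot reliably distinguish a tiny plaque from a coated pit.
8. Record the number of plaques and the clathrin area of each, then summarize by cell and by independent culture.

Report the result as clathrin plaque area on vitronectin at day four. Your coating and schedule can stay as they are.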